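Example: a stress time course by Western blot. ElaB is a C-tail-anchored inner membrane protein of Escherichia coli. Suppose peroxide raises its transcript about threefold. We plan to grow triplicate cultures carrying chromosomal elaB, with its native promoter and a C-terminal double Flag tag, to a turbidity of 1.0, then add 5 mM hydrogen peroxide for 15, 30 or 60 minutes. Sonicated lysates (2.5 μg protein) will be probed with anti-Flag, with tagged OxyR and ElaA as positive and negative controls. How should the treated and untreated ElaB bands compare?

The extra transcript must first become protein. Peroxide at 5 mM can temporarily slow translation, but a culture this dense should destroy much of it within minutes to tens of minutes. New ElaB then adds to an existing pool, so the protein increase should lag behind the transcript and may be smaller.

The protein next enters the membrane, where the adjacent, charged double Flag tag could impair insertion or function. However, the blot measures abundance from the native promoter, and both samples carry the same tag. Erasing the induction would require substantially faster loss of tagged protein specifically after peroxide, which nothing here suggests.

Sonication leaves ElaB in small membrane vesicles. These mostly survive a routine clearing spin in the supernatant, with similar losses from both samples. Only ultracentrifugation would remove most of them, and none is planned.

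The treated ElaB band should therefore be stronger than its time-matched untreated counterpart at the same position, roughly 1.5- to threefold by 30–60 minutes, with perhaps little change at 15 minutes. ElaA should remain steady. OxyR may change only modestly because peroxide chiefly activates it by oxidation.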